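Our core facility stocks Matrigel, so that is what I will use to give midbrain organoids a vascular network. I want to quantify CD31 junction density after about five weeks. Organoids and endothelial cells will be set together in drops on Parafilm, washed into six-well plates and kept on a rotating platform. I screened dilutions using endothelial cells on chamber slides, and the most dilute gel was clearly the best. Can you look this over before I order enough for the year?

Your drops will be washed off Parafilm and shaken for weeks, whereas the gel you screened sat supported on a slide. That screen could not reveal breakage. It also lacked an organoid, which changes the gel's job. The drop is a temporary vehicle, and as it breaks down, endothelial cells land on the growing tissue and build their network there. Dense gel delivers them later, but can work despite looking poor on a slide.

Budget for 80%, mixing 20 µL of cold gel with 5 µL holding 50,000 cells for each organoid. With Geltrex, that strength gives networks and manageable drops, while 60% is already fragile.

Those figures come from limited cerebral organoid work and may shift with Matrigel or midbrain tissue. Before ordering, try 70%, 80% and 90% with your organoids, transfers and platform, all at 2,000 cells per µL. Record intact drops, drop area, CD31 coverage, junctions and free ends, and check sections for ingrowth. Go thinner only if 80% vascularizes inadequately and the thinner drops hold together.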